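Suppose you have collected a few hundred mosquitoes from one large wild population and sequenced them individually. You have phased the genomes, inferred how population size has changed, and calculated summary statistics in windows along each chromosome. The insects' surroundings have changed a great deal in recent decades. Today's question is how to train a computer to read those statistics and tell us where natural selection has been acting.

A hard sweep that is still under way leaves one common haplotype among many diverse ones. Where else do you see that? You see it beside a finished sweep, where recombination has let some variation escape.

Now, the usual classifier knows only finished sweeps. Its choices are hard, soft, linked to either, and neutral. Give it an unfinished hard sweep, dead center, and you might expect the leftover diversity to make it say soft. It rarely does. Mostly it says linked, probably because of that resemblance, and you go searching next door.

So the big fix is to offer nine choices. Add partial hard, partial soft, and a linked version of each. Start with about 2,000 simulations per class under your inferred history. Cut each region into 11 subwindows, and put the sweep in the central one, or in a random flanking one for linked classes. Draw the partial sweeps' final frequencies uniformly from 0.20 to 0.99, and let soft sweeps begin at frequencies up to 0.20.

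Next, give the simulations your data's missing sites and estimated rate of mistaken ancestral alleles. Compute diversity, frequency-spectrum and linkage statistics, plus summaries of haplotype scores such as iHS and SAFE, which need phased data. Don't lean on iHS alone, because it locates sweeps badly. Normalize every statistic across subwindows, put related statistics in neighboring rows, and train a convolutional network.

What do you gain? Expect to catch roughly three quarters of partial hard sweeps, while giving up little on the old classes. Some will still be placed a window off, and you may get only about half of partial soft sweeps right.

Labs have had mixed results, so check for yourself. Build a held-out confusion matrix, keeping every type and position separate, and set it beside the five-class model's. Finally, remember that very low diversity hurts accuracy, and that balancing selection or introgression can pass for an unfinished sweep.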